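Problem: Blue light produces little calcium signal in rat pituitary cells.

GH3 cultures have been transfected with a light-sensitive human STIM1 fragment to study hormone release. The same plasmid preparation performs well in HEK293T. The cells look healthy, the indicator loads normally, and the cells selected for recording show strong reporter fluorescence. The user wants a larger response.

Remedy: Examine faint cells before adding DNA. When this actuator depends on the host's Orai, higher expression can weaken the response. That behavior comes from one β-cell line, so check yours by plotting (F − F0)/F0 against reporter brightness for all positive cells, nonresponders included. If the curve falls, reduce the dose or express human Orai1 from the same transcript. Do not substitute fly Orai, because the species must match. With added channel, look for bright and dim cells responding about equally.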